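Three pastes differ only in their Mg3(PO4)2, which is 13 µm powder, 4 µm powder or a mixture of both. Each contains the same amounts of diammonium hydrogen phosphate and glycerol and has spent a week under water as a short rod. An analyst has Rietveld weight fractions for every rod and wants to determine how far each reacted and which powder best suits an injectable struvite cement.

Begin with the magnesium. Each Mg3(PO4)2 unit supplies three atoms, while struvite, dittmarite and newberyite each contain one. These products bind different amounts of water, so weight fractions misrepresent the extent of reaction.

Convert the fractions, w, to moles:

P = w(struvite)/245.4 + w(dittmarite)/155.3 + w(newberyite)/174.3

R = w(residual powder)/262.9

Neglecting amorphous matter, conversion is therefore P/(P + 3R).

Now follow the water. A reacting magnesium atom takes six crystal waters into struvite but only one into dittmarite, and the paste starts with none. If fines constrict the entry paths, the same conversion can proceed on much less water by making dittmarite. This mechanism is inferred, but the practical expectation is that all-fine powder reacts no further and may leave almost no struvite, even in short rods. Check for similar conversions alongside different hydrate ratios.

It follows that the 13 µm powder should be the base. Flow depends partly on packing, which mixed sizes improve, so replace about one part in four with fines if needed. Measure plateau injection force and retain the lowest workable proportion.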